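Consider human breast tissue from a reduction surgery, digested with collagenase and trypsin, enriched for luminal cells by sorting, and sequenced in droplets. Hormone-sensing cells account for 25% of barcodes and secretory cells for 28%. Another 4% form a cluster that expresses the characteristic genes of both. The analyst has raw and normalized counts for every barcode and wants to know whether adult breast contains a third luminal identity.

Junctions can survive digestion and sorting, creating doublets that loading-based rates omit. If a fraction d of barcodes are random pairs, AB and BA together give fAB ≈ 2 × d × fA × fB. Here d ≈ 0.04/0.14, or 29%, which is plausible for epithelium, although preferential pairing inflates this estimate.

Each pair pools its RNA, so its profile should approximate (A + B)/2, using the parents' mean normalized expression. Correlate that mixture with the cluster. A value reaching the working cutoff of 0.99 and beating each parent supports doublets, alongside higher counts, no unique markers and concentrated DoubletFinder calls. Claim a new identity only after in situ confirmation.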